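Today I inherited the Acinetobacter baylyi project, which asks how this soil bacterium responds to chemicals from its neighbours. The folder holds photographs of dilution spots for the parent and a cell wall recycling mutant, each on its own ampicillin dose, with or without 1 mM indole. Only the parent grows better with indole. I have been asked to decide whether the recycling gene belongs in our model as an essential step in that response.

The indole concentration that protects a strain can change when a gene is lost. These photographs therefore tell me only that protection was not detected at 1 mM. Tailoring the ampicillin was sensible, but I need to vary indole too.

I will check that inhibition is strong and similar, then prepare ten plates per strain: 0, 0.1, 0.25, 0.5 and 1 mM indole, each with and without ampicillin. Indole travels as vapour, so every concentration gets its own container. At 24 hours I will calculate survival relative to the matching ampicillin-free plate and plot its log10 gain over zero indole. Empty spots give me only limits. I will mark doses where indole itself hurts, and retest odd survivors after regrowth on plain medium.

Should the mutant stay flat, I will try 0.05 mM, 2 mM if tolerated, and adjacent ampicillin levels. I cannot predict a direction from qualitative evidence drawn mostly from Pseudomonas.

Any repeatable rescue removes "essential" from our model. I will keep that word, for the tested range, only if the curve stays flat and restoring the gene restores protection.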